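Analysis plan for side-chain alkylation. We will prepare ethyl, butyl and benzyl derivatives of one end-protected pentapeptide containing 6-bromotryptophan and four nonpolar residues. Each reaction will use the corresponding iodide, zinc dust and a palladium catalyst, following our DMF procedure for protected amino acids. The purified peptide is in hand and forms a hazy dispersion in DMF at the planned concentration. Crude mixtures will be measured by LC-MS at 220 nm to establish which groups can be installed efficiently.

Replace neat DMF with anhydrous 3:2 DMF/DMSO before comparing the iodides. The haze indicates incomplete dissolution, which can suppress coupling, favour bromine loss and make usable iodides look ineffective. DMSO improves solubility but performs best as the minor component.

Because these ratios are provisional, we will inspect dissolution and pilot 3:2 against 3:1 with identical iodide loadings, then use the better mixture throughout. We will report product, residual bromide and debrominated peptide as separate area percentages. Reactions far below 80% product, or well above 10% debromination, will prompt solubility and dryness checks before interpretation.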